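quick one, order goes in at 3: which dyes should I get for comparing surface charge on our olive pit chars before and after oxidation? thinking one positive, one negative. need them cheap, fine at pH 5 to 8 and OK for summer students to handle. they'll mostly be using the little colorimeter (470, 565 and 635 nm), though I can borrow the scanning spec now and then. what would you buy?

I'd buy methylene blue as the positive dye and Acid Orange 7 (Orange II sodium salt) as the negative one. Both are cheap, water soluble and keep their charge and color from pH 5 to 8. A 25 g bottle of each is plenty, ideally with a stated dye content of at least 85%.

Read Acid Orange 7 at 470 nm, close to its 484 nm peak. Methylene blue peaks at 664 nm but absorbs strongly at 635 nm. Calibrate on the colorimeter itself, starting with 2 to 20 mg/L for the orange and 0.5 to 5 mg/L for the blue. Students can handle the solutions with gloves, glasses and lab coats, though I'd weigh the powders myself.

If Acid Orange 7 is out of stock, Orange G also reads well at 470 nm, although uptake may be lower. Skip crystal violet, malachite green and Congo red, which are more hazardous.

For a first run, shake 20 mg of char overnight in 20 mL of 50 mg/L dye, testing each dye separately in the same dilute buffer. Centrifuge, dilute into range, and adjust the dose until removal is between 20 and 80%. Include dye-only and char-only controls, and check the final pH, because oxidized chars can acidify the solution and leach brown material that absorbs at 470 nm. After harsh nitric acid oxidation, that material may also bind dye and shift its peak, which a blank can't correct. Borrow the scanning spec to check that blank-subtracted spectra match the dye-only control in peak position and shape for each char, dye and pH. If they don't, leave that char out of the comparison or oxidize it more gently.

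Oxidation should raise the ratio of blue to orange uptake. It also changes porosity, so back that up with a pH drift measurement of the point of zero charge. Add polypropylene tubes to the order, since methylene blue sticks to glass.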